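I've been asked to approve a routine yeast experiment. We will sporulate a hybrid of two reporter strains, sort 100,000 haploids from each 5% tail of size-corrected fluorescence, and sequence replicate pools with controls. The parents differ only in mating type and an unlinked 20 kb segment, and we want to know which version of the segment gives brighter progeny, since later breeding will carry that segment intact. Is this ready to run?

A single meiosis leaves the segment's variants mostly joined, so I'll be reading their sum, and contrary effects could offset each other. That is probably why one-generation maps can undercount loci. For a census, I'd put unselected intercrossing ahead of extra sorts and check whether it helped, given the mixed reports.

But does offsetting change this answer? It misleads only if I need the effects of the individual variants. We will use the segment whole, so anything that cancels in the pools will also travel together in our breeding. The net effect is the quantity we want, even if it proves to be near zero. I'll approve the plan as written, with its one meiosis.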